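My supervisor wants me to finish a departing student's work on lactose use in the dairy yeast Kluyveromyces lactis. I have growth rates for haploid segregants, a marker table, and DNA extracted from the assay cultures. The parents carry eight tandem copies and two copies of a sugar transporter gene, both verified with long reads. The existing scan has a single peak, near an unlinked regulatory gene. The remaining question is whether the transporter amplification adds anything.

What I'm missing is a copy count for each segregant. Those long reads describe the parents, and offspring can keep the eight-copy parent's flanking markers while carrying a much shorter array. That could flatten the scan even if dosage matters.

I'll run quantitative PCR on every assay culture's DNA, normalized to a single-copy gene and a calibrator of known count, and compare the counts with the haplotypes. Then I'll model growth on copies, regulator genotype and their product, to get a dosage slope and confidence interval in each background. I won't call the amplification unimportant while either interval allows a meaningful effect.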